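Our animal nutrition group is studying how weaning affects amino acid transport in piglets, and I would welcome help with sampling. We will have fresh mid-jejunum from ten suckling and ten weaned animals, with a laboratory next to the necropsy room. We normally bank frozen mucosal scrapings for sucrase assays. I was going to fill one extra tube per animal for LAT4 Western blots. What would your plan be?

Set aside a separate, unscraped segment for the blots. A sample that suits sucrase may still lose a fragile transporter. Mouse LAT4 can break down badly in scrapings, most likely because the slide ruptures cells amid digestive enzymes. Removing those enzymes before lysis is worth the extra time.

1. Chill calcium- and magnesium-free PBS, and keep everything at 0–4°C. Include protease and phosphatase inhibitors when collecting and lysing.
2. Open the segment, lift off the mucus gently, and cut 1–2 cm pieces.
3. Shake a few pieces hard in 20 mL PBS for 10 seconds, for three washes in all.
4. Turn them slowly for half an hour in PBS containing 2 mM EDTA.
5. Move them to fresh PBS and invert, gently and then vigorously, until villi detach.
6. Collect the villi at roughly 400 × g for five minutes, rinse, and begin your membrane preparation.

I cannot promise that pig tissue behaves like mouse tissue. Before sampling day, blot villi beside scrapings from adjacent spare jejunum, and compare full-length LAT4 and lower bands.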